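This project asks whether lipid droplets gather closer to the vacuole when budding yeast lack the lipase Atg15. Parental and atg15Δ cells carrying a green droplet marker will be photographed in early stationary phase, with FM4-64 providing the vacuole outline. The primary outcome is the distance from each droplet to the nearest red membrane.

Distances will be measured only to verified vacuolar rims, because dye still in endosomes or at the surface would create false neighbours. Delivery is slow at this culture age, so the parent will receive about 3 hours of chase instead of the log-phase 30 minutes. Labelling in atg15Δ is often unfinished even then. We will therefore pilot 3, 4 and 5 hours and adopt its shortest chase giving rims that agree with transmitted light, keeping imaging ages equal. Longer chases are unproven, so if none works, we will trace vacuoles from transmitted light.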